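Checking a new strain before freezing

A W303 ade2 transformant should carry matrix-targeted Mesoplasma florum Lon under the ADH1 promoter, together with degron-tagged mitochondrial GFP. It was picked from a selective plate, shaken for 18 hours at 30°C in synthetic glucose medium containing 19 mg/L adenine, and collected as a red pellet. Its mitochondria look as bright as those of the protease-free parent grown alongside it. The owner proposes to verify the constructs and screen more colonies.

Go ahead with the usual strain checks. A correct ade2 strain can look inactive when harvested during exponential growth or given extra adenine, because this protease degrades its targets detectably only after adenine runs low and growth slows. This culture spent 18 hours in limiting adenine and turned red, so it has already met that condition.

1. Check the protease integration by PCR across both junctions. Growth on a selective plate does not establish that the whole cassette is present.
2. Sequence the promoter, targeting region and protease gene. A mutation could prevent expression, import or activity.
3. Sequence the junction between GFP and the degron. A reporter with a missing or out-of-frame tag can still fluoresce while escaping degradation.
4. Grow several other transformants under the same conditions, and image them beside protease-free and degron-free controls. Harvest all of them together, because untagged mitochondrial GFP brightens as adenine is depleted.
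5. Freeze a verified clone in which most cells lose most of their signal, since that is how a working strain behaves.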